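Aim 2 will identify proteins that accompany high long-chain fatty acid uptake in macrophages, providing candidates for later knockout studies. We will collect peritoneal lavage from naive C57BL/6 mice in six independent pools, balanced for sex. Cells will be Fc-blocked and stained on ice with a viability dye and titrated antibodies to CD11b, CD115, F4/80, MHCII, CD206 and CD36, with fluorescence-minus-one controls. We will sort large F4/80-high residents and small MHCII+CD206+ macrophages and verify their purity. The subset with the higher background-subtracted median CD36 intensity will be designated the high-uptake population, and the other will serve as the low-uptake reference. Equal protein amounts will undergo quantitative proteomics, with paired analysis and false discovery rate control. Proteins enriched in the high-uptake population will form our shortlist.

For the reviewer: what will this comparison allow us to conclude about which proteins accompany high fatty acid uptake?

The populations in this aim are labeled high and low uptake, yet no step exposes them to a fatty acid. Median CD36 intensity reports how much antibody binds the surface of a cold cell. Uptake also depends on CD36 trafficking, passage across the membrane by other routes, and trapping by acyl-CoA synthetases and downstream metabolism. CD36 additionally binds oxidized lipids and apoptotic cells, so its abundance may reflect scavenging. The dimmer subset could well take up more fatty acid.

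The staining itself is sound. Fc blocking, titration and viability gating address nonspecific binding, and subtracting each subset's own background should handle the autofluorescence of large residents. Six pools with paired analysis also make chance an unlikely explanation for consistent differences. None of this corrects for size, however. A large macrophage can appear brighter simply because it has more membrane, while proteomics on equal protein amounts removes that size advantage. The ranking and the proteome would then be on different scales.

Even a correct ranking would leave a second difficulty. These subsets differ in origin, antigen presentation and many metabolic programs, so I would expect the shortlist to be dominated by markers of identity. These would reproduce in every pool and pass false discovery control whether or not they relate to uptake. Recovering CD36 itself would offer no validation, since it was used to assign the labels.

As written, the comparison will show which proteins differ between large and small peritoneal macrophages, one of which displays more CD36. I am confident that it cannot establish which accompany high uptake.

I recommend instead giving live cells a brief pulse of an albumin-bound fluorescent long-chain fatty acid, such as BODIPY FL C16, at 37°C, then sorting high and low fractions within the abundant resident subset for the same paired proteomics. The fractions should be matched for scatter, so that the sort does not merely select larger cells. A cold albumin wash, checked against cells pulsed on ice, should be used to limit signal from surface-bound probe. The resulting proteins would be defensible candidates for knockout.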